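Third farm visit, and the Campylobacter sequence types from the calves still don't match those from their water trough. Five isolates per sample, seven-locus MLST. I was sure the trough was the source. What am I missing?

The trough may simply not be the source. Calves commonly acquire Campylobacter from dams, penmates and bedding, and three visits without a match count against the water, though they don't exclude it. I'd consider these explanations, in order:

- The trough has its own population. Look up your types in PubMLST, which is the quickest check. Cattle-associated complexes such as ST-61, ST-42 or the generalist ST-21 in calves, with wild bird types in the water, would support separate sources.
- You are missing shared strains. Even unbiased, five picks miss a strain making up 20% about a third of the time, and enriching water while directly plating faeces can favour different types. Filter a litre through 0.45 µm membranes, swab the biofilm, and culture all samples both directly and with enrichment, picking 15 to 20 colonies from a few. With chicken caeca, even dozens of picks can miss abundant types on the same plate. Whether that holds for calves is uncertain, so check by deep porA amplicon sequencing of samples and whole-plate sweeps before ruling out the trough.
- You sampled after transmission. Calves can shed for months, whereas water populations change quickly, so follow new calves weekly from before they first use the trough.

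Next visit, add dams, older stock, bedding, milk and feeding equipment, and freeze sample portions and plate sweeps for later searching. Whole-genome sequencing won't turn unrelated sequence types into matches, so save it for confirming any you find. Even then, calves contaminate their own troughs, so the persuasive result is a strain appearing in the water first.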